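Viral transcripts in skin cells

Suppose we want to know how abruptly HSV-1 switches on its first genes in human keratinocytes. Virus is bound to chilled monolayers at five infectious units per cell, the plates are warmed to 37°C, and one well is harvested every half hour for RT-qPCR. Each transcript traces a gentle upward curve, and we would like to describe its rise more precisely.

Each well averages cells that start transcribing up to hours apart. Even simultaneous nuclear entry leaves most of this spread, which apparently arises largely afterward. Temperature helps most: after an hour's binding at 4°C, shift rapidly to 39°C and hold it there. Also raise the multiplicity to about 20. Five infects nearly every cell, but twenty brings typical cells closer to the earliest. Because heat changes host transcription, include matched 39°C mocks. Support comes mainly from a heat-responsive reporter in Vero cells, so compare single-cell onset of a native viral gene at both temperatures in keratinocytes.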